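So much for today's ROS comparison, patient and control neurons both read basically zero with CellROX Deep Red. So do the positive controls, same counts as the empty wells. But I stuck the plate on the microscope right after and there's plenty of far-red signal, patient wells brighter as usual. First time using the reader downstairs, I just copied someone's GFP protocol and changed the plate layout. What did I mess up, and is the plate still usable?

You almost certainly read the plate at GFP wavelengths. That protocol excites around 485 nm and collects around 520 nm, whereas CellROX Deep Red needs about 640 and 665 nm. Blank positive controls alongside a good microscope signal mean the staining worked and the reader missed it.

On a monochromator reader, try 635 nm excitation and 675 nm emission, with bandwidths narrow enough not to overlap. On a filter reader, choose the Cy5 set. Use bottom reading for clear-bottomed plates, and set the gain and focal height on a positive control well. Test that against an unstained well first. If it's still blank, check that your edited layout matches the plate, and ask whether the reader can detect far red.

The plate is probably usable if you move quickly. Keep it dark and reread it now, since the signal drifts in live cells. If you've fixed it with formaldehyde, aim to read within about two hours. Provided the positive controls are clearly above untreated wells, you can compare within the plate. If it has sat overnight, stain a fresh one.

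Failing that, image every well at identical exposure and measure background-subtracted intensity per cell. That often suits neurons better anyway, as sparse cultures give weak reader signals. Normalize any reader values to a Hoechst count, so extra cells don't pass for extra ROS.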